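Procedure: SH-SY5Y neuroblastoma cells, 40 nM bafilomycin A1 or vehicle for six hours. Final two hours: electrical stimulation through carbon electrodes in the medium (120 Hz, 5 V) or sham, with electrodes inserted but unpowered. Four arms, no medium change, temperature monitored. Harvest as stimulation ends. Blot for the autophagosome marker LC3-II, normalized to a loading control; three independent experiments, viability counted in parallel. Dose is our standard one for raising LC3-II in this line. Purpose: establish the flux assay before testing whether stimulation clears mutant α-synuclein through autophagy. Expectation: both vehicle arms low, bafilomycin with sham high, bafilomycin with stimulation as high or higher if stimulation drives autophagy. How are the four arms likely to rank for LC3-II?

LC3-II reflects the balance between autophagosome formation and lysosomal degradation. Bafilomycin blocks degradation by inhibiting the proton pump that acidifies lysosomes, so at this established dose the bafilomycin sham arm should be high. Both vehicle arms should be lower because turnover continues.

The two bafilomycin arms are identical for four hours. Their final difference measures formation only if the block remains equally complete during the last two. Temperature monitoring addresses heating, viability counts address cell loss, and the sham covers electrode contact. None establishes that the inhibitor still works while current flows.

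Five volts is well above the threshold for water electrolysis. Depending on pulse width and charge balance, carbon electrodes can generate oxidants and local pH changes, and bafilomycin is a chemically sensitive, polyunsaturated macrolide present at only 40 nM, with no replenishment. Stimulation could also alter the ion movements that govern lysosomal acidity. The dose was established without either influence.

If the block weakens, lysosomes can reacidify and consume the accumulated LC3-II, for which two hours is sufficient. Faster autophagosome formation could therefore coexist with a weaker band. Tight binding of bafilomycin to the pump should slow any recovery, making a partial fall more plausible than a return to baseline. A rise requires the block to hold and formation to increase, whereas a fall could follow either a weakened block or reduced formation.

The most likely ranking, held with moderate confidence at best, is therefore bafilomycin with sham highest, bafilomycin with stimulation lower, and the two vehicle arms lowest and close together. Such a fall would not by itself show that stimulation suppresses autophagy. Before the assay is used for α-synuclein, lysosomal acidity should be measured in all four arms at harvest to establish whether the block survives stimulation.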